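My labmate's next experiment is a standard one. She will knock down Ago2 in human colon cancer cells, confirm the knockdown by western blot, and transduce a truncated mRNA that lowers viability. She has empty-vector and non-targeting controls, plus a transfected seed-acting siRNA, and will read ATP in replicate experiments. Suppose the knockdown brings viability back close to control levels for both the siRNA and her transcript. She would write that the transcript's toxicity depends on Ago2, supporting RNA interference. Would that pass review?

Yes, it would. The deciding observation is that her transcript itself is rescued.

This design causes trouble when a transcript keeps killing after Ago2 is removed. In human colon cancer cells, vector-expressed shRNAs retain their toxicity under Ago2 loss that disarms transfected siRNAs. Not every lab sees the same pattern, so someone arguing from a failed rescue has to check an expressed seed-acting control in their own cells.

Her argument involves no failed rescue. Whatever keeps those shRNAs toxic, it is not hiding anything here, because lowering Ago2 removes most of her phenotype. The western blot shows that the protein was depleted, the non-targeting pool accounts for transfection, and the empty vector provides the baseline in each background. A successful rescue under those conditions means what it usually means.

She should plot ATP relative to empty vector for knockdown and control cells, put the blot and siRNA results beside it, and submit the conclusion as worded: the toxicity depends on Ago2, supporting an RNAi mechanism.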